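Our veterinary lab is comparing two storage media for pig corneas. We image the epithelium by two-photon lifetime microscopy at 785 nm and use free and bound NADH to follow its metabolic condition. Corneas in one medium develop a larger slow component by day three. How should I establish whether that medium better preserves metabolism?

Each decay pools photons from everything that emits through your filter, and in corneal epithelium that includes keratin. Its roughly 1.5 ns decay merges with bound NADH in a convincing two-component fit, while its overlap with mitochondria frustrates masking.

Your priority is to move excitation to 720–750 nm and detect at 450–470 nm, since keratin becomes much more prominent from around 780 nm. That guidance derives chiefly from solutions and keratinocyte monolayers, so verify it in cornea. Scan 725–810 nm on the epithelium, keratin-free cultured cells, NADH, keratin and their mixture. If epithelial lifetimes lengthen toward 1.5 ns and the comparison cells' do not, work below the onset.

Fit two exponentials with instrument-response convolution, then compare the media using distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with amplitudes a and lifetimes τ. Keratin still contributes, so a₁/a₂ is only an apparent free-to-bound ratio. Immunoblot epithelium from both media for keratin, and add knockdown with a non-targeting control if practical. These can expose interference but cannot subtract it.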